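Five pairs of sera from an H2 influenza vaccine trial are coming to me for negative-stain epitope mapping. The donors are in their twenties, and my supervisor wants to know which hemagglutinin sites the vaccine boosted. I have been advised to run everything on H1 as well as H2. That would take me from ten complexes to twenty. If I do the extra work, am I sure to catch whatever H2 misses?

No, I am not. H1 can recover a missed site, but it will not do so in every donor, and even two maps may be incomplete. What does happen is that Fabs from an H2-vaccinated adult can show up at a new site on H1 with nothing visible there on H2. With only one epitope from one donor behind that, I cannot predict my yield. Still, using H2 alone gives me no chance of seeing such a site.

For each serum I will set up separate H1 and H2 tubes, using 500 μg of papain-digested IgG and 10 μg of hemagglutinin for 16–20 hours at room temperature. Size exclusion, staining and particle classification follow, and then I compare before with after on the same protein. Anything new on H1 alone goes into a quantitative H1 competition assay to see whether the paired sera really show a rise.

An uninformative first donor will not be a reason to quit. I will make all twenty complexes and tell my supervisor that sites missing on H2 are undetected, which does not mean unboosted.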